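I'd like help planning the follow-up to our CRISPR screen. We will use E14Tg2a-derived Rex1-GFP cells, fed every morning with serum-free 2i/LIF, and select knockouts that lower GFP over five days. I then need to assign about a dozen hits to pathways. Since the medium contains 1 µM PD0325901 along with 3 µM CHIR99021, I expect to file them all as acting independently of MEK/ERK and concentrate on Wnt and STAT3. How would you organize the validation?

Each GFP phenotype will accumulate over five feeding cycles, and ERK is off for only part of each. In these cells, phosphorylated ERK (pERK) vanishes for about 4 hours after fresh 2i/LIF and climbs again after about 8, because CHIR99021 raises it despite the PD0325901. Your hits could therefore include genes that work through ERK. Nanog autorepression shows the risk: PD0325901 alone abolishes it, yet it persists in 2i, presumably on the strength of that recovered activity.

I would proceed as follows.

1. Adapt the reporter line for at least two passages to serum/LIF with 1 µM PD0325901 alone, and in parallel to uninhibited serum/LIF. Keep a 2i culture going.
2. Check all three before making knockouts, as labs do not all find the same pattern. Collect lysates about 2 and 24 hours after feeding, and blot pERK and total ERK on one membrane. If you will ever skip a feed, sample the end of that longer gap.
3. If neither inhibitor medium holds pERK down, try raising PD0325901 or feeding more often, and blot again.
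4. Introduce each hit's guides and a nontargeting control in every medium, and read GFP on day five. Confirm that pERK stays suppressed in the inhibited knockouts over those days.
5. Compare each knockout with the control in its own medium, because the baselines differ.
6. For hits that you suspect involve FGF, cross-check without CHIR99021, using 2 µM SU5402 or deletion of Fgf4 or Fgfr2. The deletions can leave some pERK.

A phenotype that appears in uninhibited serum/LIF and disappears with PD0325901 belongs in your MEK/ERK-dependent group. One that survives continuous suppression can be filed as independent, while one seen only in 2i remains unassigned. Keep MEK/ERK on the list for all twelve hits, and start adapting the reporter line now.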